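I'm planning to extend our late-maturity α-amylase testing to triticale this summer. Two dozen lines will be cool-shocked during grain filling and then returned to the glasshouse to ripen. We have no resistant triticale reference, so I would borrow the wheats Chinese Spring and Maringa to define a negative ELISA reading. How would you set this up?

Split every control into shocked and unshocked tillers in each run, adding Hartog, Janz and a susceptible semi-dwarf wheat. Your borrowed references can turn positive after summer shocks, making the cutoff too lenient. Summer can also raise and reorder readings compared with winter. This is known for wheat at one glasshouse site, but results vary by lab, and triticale's response may differ. If your references rise, remove them. Shocked Hartog and Janz are worth trying instead, so use them for a provisional cutoff whenever both stay low and the shocked susceptible reads high.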